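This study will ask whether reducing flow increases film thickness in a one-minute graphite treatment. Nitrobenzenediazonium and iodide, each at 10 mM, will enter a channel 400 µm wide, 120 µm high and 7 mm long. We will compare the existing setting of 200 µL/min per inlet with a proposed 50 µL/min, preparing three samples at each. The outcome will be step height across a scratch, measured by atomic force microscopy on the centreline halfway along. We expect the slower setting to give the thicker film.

The expected direction is sound. Slowing a short run backfires when it goes from intermediate flow down to around 10 µL/min, where only a monolayer forms. Our lower setting is 50 µL/min, and between 200 and 50, mid-channel thickness rises as flow falls. We will therefore make the ordinary two-group comparison, treating each graphite sample as one replicate and reporting the difference in mean step height with its confidence interval. Preparation will proceed as proposed, with 50 µL/min per inlet as the setting for the thicker film.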